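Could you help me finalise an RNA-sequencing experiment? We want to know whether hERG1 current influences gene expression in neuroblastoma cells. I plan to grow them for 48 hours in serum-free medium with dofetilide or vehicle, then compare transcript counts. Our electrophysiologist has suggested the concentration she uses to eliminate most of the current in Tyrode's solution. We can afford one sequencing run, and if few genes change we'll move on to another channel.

Before paying for sequencing, ask your electrophysiologist to measure block using medium from your treated cultures. Her concentration works in saline, but if it blocks poorly in culture, you could get a short gene list and abandon a channel that matters.

There is a specific reason to check. WAY 123,398, another hERG1 blocker, inhibits about 90% of the current at 1 μM in saline, yet far less after 15 minutes in warm, serum-free medium. The cause hasn't been identified. That loss is known in Opti-MEM, with hERG1 in HEK cells, and whether dofetilide in your medium behaves similarly is an open question.

1. Take her concentration and a higher one. Prepare each fresh in Tyrode's, in your medium for 15 minutes at 37°C, and in medium kept with your cells for all 48 hours.
2. Have her apply these to voltage-clamped hERG1-expressing cells, measuring the tail at −120 mV after 10 seconds at 0 mV. Give her drug-free medium as well, since it may change the current by itself.
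3. Express block as the percentage of current lost relative to the appropriate drug-free solution, and compare the preparations.
4. If her concentration keeps its block, use it. If not, treat cultures with a series reaching a concentration that still blocks strongly after incubation, and look for transcripts that follow block. Don't borrow a multiplier from another drug.
5. If you go higher, remember that hERG blockers can also inhibit EAG channels. Include a line that expresses those relatives without hERG1, right up to your top dose. Try a second blocker, count cells, and check an unrelated output for general suppression.

Without verified block, an unchanged transcriptome is inconclusive and gives you no grounds to drop hERG1. Hold the sequencing run until you have a dose that blocks strongly in the 48-hour medium.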